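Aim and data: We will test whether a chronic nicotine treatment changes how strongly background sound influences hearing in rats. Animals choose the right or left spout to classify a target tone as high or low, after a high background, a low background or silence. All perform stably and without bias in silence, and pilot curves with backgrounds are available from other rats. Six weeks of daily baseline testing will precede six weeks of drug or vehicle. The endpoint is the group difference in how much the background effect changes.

Reinforcement: Rewards will track each rat's estimated perceptual shift from the first background session. Paying ambiguous tones randomly, always or never would leave one-sided errors elsewhere and encourage compensation. A drug that merely altered learning could then appear to alter hearing.

Model: We will interleave all three contexts and fit Pr(high) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). The terms are log frequency relative to the trained divide (x), lapses (λ), the normal distribution function (Φ), sensory noise (S_c), shared spout bias (D) and perceptual shift (P_c, zero in silence).

Online scoring: Pilot data will provide informative priors, refitted hierarchically between sessions and wide enough to cover daily variation and plausible drug effects. Once all conditions have occurred, each trial will update the posterior. "High" will pay above the posterior mean of P_c and "low" below it, with D excluded.

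Endpoint: We will compare changes in session-final P_c between groups.

Safeguards: Because the procedure has little direct validation, we will first require recovery of known shifts in simulated learners, including with priors two standard deviations off. A steady decline in vehicle rats will flag possible compensation, although stability will not establish accuracy.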